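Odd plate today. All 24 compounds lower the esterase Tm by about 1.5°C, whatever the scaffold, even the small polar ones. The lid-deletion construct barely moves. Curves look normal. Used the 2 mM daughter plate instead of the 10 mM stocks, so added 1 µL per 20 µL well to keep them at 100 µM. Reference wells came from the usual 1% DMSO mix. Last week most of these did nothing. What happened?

It's almost certainly the DMSO. Assuming the daughter plate is in neat DMSO, 1 µL in 20 µL gives 5%, while your references had 1%. That extra 4% can easily lower a Tm by 1.5°C, and it would do so for every scaffold while leaving the curves looking normal. Last week's 10 mM stocks gave 1%, so they matched.

To confirm it, run both constructs without compound at 1, 2, 3 and 5% DMSO in triplicate. Include a few compounds from each source at 100 µM, all brought to 5%. If solvent alone reproduces the drop, you have your answer. The lid deletion probably moves less because DMSO acts on the lid or the pocket it covers, so that difference isn't evidence of compound binding.

If fresh 5% DMSO does nothing and only the daughter samples shift, suspect that plate's solvent or a shared contaminant, and remake it.

For the repeat, go back to 0.2 µL of the 10 mM stocks, or add 1 µL to 100 µL of mix and split it if the small volume is awkward. Today's data can be provisionally rescored against the plate's compound median, since most were inactive. Retest anything sitting clearly above it, because a compound that looked unchanged today could really be a stabilizer.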